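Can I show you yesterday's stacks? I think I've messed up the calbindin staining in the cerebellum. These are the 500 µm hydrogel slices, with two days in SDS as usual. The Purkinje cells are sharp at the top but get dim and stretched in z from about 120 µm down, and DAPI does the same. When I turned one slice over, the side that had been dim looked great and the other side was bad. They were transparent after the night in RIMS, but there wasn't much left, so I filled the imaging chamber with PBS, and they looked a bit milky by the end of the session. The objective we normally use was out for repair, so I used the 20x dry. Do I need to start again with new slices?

No, keep these slices, because your staining sounds fine. The dim side looked great once flipped, and DAPI fades the same way, so the problem is optical. PBS diluted the RIMS out of the tissue, turning it milky, and the dry objective added spherical aberration, which dims and stretches cells with depth.

1. Return the slices to a few mL of fresh RIMS and rock overnight in the dark, changing it once. They should turn transparent again. If you need more, dissolve 40 g Histodenz in 30 mL of 0.02 M phosphate buffer, aiming for an index near 1.46.
2. Mount in RIMS only. A sealed 500 µm spacer under a #1.5 coverslip needs very little and keeps the slice against the glass.
3. Borrow a clearing or glycerol objective with over 500 µm working distance, and adjust any collar at mid-depth. Silicone or water immersion would also beat dry.
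4. If you're stuck with dry, try a 10x, which suffers less, or image from both faces, raising laser power with depth. Multiply z spacing by roughly 1.46 unless your software already corrects it.

Take one test stack before a full session. If a slice is transparent but still fades, the objective is the remaining limit. I wouldn't use yesterday's stacks for intensity or shape measurements, but you can reimage the same cells.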